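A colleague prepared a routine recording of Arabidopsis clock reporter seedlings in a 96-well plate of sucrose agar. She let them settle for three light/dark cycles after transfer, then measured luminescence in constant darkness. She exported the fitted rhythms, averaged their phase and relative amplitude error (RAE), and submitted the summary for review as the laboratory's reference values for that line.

These values should not become the reference yet, because the settling period may have changed them. Rhythms can fade faster with every cycle spent in the wells beforehand. Three cycles can make peaks about three hours late and leave around a quarter of seedlings without a fit. Her average would conceal that loss, since it contains only the successes.

She should first return to the full plate, state the percentage that failed, and recalculate RAE as (sum of fitted RAEs + number of failures) / all seedlings recorded. A larger value indicates weaker rhythms.

Recalculation cannot undo the wait, so she should also repeat the recording. Seedlings should be fully entrained on their growth plates, moved toward the end of the light period on about day six, and recorded from that dusk. Anything later compared with the reference needs identical timing.

Support for this effect comes from a single laboratory. She can gauge it locally by including age-matched groups with one, two and three cycles in the wells.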